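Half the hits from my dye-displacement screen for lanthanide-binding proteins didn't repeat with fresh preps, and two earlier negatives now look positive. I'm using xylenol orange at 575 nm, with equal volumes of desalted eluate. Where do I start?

Start with protein concentration, since equal volumes let differences in yield move hits in both directions.

1. Measure old and new preps, then retest a few that flipped side by side at equal molarity.
2. If they still disagree, suspect carryover. Citrate, EDTA and phosphate mimic binding, while leached nickel can mask it. Desalt again and include a mock purification.
3. Check the pH in the wells, because free xylenol orange absorbs increasingly at 575 nm above about pH 6. Use 50 mM MES at pH 5.8 to 6.0.
4. Spin samples and include protein plus dye without lanthanide to catch haze and background colour.

Accept hits that show dose dependence in two independent preps, and settle doubtful ones by terbium luminescence or ITC.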